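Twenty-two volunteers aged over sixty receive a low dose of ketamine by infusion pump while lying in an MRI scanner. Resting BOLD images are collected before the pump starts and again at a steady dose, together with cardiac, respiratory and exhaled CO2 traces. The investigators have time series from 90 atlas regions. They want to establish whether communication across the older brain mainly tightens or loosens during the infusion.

Write each region's signal as y = n + g + a, the sum of neural signal, global noise and spatially structured artefact. Physiological regression reduces g but can leave much of a. For two regions with neural variance V and covariance C, sharing independent residual artefact of variance A,

r = (C + A)/(V + A).

If ketamine raises A, r can rise even while C falls. Thus physiological or tissue regression can yield mostly increases, and removing artefacts by spatial independent component analysis (ICA) mostly decreases.

ICA misses g, so regress its noise components, the physiological terms and 24 motion terms together, high-passing data and regressors at 0.01 Hz. Compare with physiology-only, tissue-only and ICA-only models, all retaining motion.

Extra regressors also consume degrees of freedom. Therefore phase-randomise the ICA and physiological regressors until each has |correlation| < 0.1 with its original, and add them to the tissue model. Reproducing the ICA result would suggest nonspecific signal loss.

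Test atanh(r_drug) − atanh(r_baseline) in every model with false discovery rate correction. Favour ICA, but label disagreements pipeline-dependent, since ICA may also remove some n.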